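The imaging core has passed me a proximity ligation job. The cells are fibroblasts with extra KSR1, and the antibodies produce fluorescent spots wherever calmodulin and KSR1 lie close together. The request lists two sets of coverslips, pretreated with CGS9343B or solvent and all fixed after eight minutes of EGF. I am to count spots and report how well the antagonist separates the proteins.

I should image an EGF-only time course first, then test solvent and drug both before and after stimulation. EGF quickly takes calmodulin off KSR1, and this antagonist blocks that step while sparing resting binding. Treated cells could therefore show more spots, which the requested coverslips alone cannot explain.

I will normalize counts to KSR1 expression, set resting solvent to 1, and compare the EGF-induced changes. Equal baselines with a fall only in solvent would support blocked release. The precedent is slim, so I will cross-check by immunoprecipitation with calcium, which can preserve such differences.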